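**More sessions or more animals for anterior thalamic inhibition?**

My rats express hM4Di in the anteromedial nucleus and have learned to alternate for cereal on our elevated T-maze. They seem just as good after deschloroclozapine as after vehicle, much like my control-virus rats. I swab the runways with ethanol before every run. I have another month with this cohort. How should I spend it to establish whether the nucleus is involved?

**Best answer:** Rotate the maze between sample and choice, keeping the release point fixed in the room. Ethanol leaves visible and tactile arm differences that can carry a partially inhibited rat, however many sessions you add.

Use a plus maze, always closing the arm opposite the start. With the rat lifted out, turn it 90° or 180°, clockwise or counterclockwise, in a balanced, unpredictable order. Count the unvisited room location as correct. Practice drug-free for at least four sessions, check that controls comfortably beat chance, then test both groups on both versions under ligand and vehicle.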